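A mouse can arrive from the supplier already carrying ST8 Staphylococcus aureus, the same sequence type as a common experimental strain. That detail stays with me from my reading. Routine typing samples just seven genes, so the animal's own bacteria can be scored as a successful inoculation.

I also noted that Trpv1-Cre, meant for pain and temperature neurons, marks some position sensors serving back muscles through embryonic expression. A postural defect after ablation might therefore be pinned on the wrong sense. Both mistakes come from treating everything with a given tag as one population.

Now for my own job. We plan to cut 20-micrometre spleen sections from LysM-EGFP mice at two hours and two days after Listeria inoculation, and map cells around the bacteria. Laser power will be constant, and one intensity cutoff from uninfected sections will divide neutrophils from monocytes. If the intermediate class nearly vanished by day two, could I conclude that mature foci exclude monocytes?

I would be trusting one tag across a change of state, and anything that acquired it would disappear into the wrong category. Monocytes could be sitting in the foci under the neutrophils' name, like resident bacteria under the inoculum's. My "exclusion" would then be a labelling error. The neuron case needs lineage tracing, but my reporter follows promoter activity, so I need a check at each time point.

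Brightness has been used at two hours, but in established splenic Listeria infection the two populations largely overlap in EGFP. I couldn't claim exclusion. I'll run matched and uninfected spleens by flow, defining subsets with CD11b, Ly6G and Ly6C, to see which shifts. Day-two cells in sections will be called myelomonocytic unless an independent stain identifies them.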